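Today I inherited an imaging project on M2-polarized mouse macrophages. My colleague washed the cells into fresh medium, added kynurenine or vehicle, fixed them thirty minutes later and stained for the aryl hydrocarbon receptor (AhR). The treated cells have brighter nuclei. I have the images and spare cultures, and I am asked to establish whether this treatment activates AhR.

Most people would quantify nuclear staining and repeat with an AhR antagonist. Is there any reason for me to do something else first?

There would be if I were explaining a CD206 rise after nine or ten days. Over that span, macrophages build up quinolinate from kynurenine, and it probably drives the marker through NMDA receptors, Foxo1 and PPARγ. I would then inhibit conversion and ask whether added quinolinate still worked.

But these cells were fixed after thirty minutes, and the readout is movement of AhR itself. Days of product accumulation cannot explain that, so the usual experiment is right.

I will calculate the background-corrected nuclear-to-cytoplasmic intensity ratio with treatment labels hidden, using independent cultures as replicates. Then I will run vehicle and kynurenine with and without antagonist, measuring an AhR target transcript a few hours later. Ahr knockdown will check both the antibody and the transcript's dependence on the receptor. If these agree, I will report that the treatment acutely activates AhR.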